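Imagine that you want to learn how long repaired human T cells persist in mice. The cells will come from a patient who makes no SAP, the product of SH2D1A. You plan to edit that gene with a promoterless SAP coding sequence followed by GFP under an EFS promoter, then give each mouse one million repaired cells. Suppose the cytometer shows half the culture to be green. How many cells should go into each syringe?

Most people would divide by the green fraction and inject two million. But in patient T cells, this construct at SH2D1A turns about half the cells green without restoring SAP. You would spend weeks tracking unrepaired cells.

Change the construct first. Remove EFS and the SAP stop codon, and attach GFP through P2A, a peptide that yields both proteins from one transcript. This restores normal SAP in nearly half the cells, and the green count matches. At other genes, agreement has to be shown by staining cells that originally lacked the protein. Here, edit with the P2A construct and divide one million by its green fraction.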